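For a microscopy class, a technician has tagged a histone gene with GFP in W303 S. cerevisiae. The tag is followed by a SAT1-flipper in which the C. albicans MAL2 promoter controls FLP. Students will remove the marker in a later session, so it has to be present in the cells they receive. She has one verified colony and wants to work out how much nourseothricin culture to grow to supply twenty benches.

MAL2-driven FLP is not reliably off in this yeast, even on glucose. If cells multiply at rate μ and excise at rate k, resistant cells increase at μ − k, while omitting the drug lets excised cells accumulate. This untested model may explain the poor growth seen in nourseothricin broth, although it does not explain why selective agar works. Normal overnight yields therefore cannot set a culture volume. She should instead grow patches on YPD plates with 10 or 75 µg/mL nourseothricin, choosing a dose that stops the parent, and harvest after one to two days at 28–30 °C, adding patches as needed.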